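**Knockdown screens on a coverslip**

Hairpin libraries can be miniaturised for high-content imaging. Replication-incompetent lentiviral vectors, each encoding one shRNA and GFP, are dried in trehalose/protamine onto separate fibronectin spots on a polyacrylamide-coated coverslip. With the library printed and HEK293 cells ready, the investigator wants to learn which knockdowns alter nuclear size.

Plate the cells gently, in complete medium, onto the coverslip without prewashing it. Keep it still for 30 minutes at room temperature, then incubate it in the original medium, unattached cells included. Vector largely remains on its spot when undisturbed, whereas rinses intended to tidy the array can spread hairpins among spots and blur their phenotypes. This default has only qualitative support, from HEK293 cells on this substrate. Verify it for your system by comparing the GFP-positive fraction of cells on vector-free spots between rinsed and unrinsed coverslips printed together.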